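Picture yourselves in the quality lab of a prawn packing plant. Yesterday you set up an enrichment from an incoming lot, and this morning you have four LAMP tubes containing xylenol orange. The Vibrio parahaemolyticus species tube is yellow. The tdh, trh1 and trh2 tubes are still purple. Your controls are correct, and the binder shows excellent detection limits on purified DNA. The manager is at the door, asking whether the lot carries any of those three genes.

Say no, and you may be overlooking a gene that has amplified right there in your rack. Purple tells you that the pH has not fallen far enough. It must go from about 8.5 to below 6.7, and a sluggish reaction can make product without finishing that journey. Prawn extract can expose this weakness in just one primer set, so neither your yellow species tube nor the binder can vouch for it.

Tell the manager, "Not detected by colour, unconfirmed." Then run those three genes by qPCR or buffered LAMP.

How do you earn the right to trust purple? You seed clean prawns with strains carrying each gene, in replicate, going up tenfold from one CFU to ten thousand per portion. You enrich, extract, and compare colour against the reference assay. You also take the finished tubes to another room and run a gel. A ladder from a purple tube is amplification your eyes missed.

Where colour matches the reference in prawns, you can stop confirming. Where it lags, you keep retesting that gene's negatives.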